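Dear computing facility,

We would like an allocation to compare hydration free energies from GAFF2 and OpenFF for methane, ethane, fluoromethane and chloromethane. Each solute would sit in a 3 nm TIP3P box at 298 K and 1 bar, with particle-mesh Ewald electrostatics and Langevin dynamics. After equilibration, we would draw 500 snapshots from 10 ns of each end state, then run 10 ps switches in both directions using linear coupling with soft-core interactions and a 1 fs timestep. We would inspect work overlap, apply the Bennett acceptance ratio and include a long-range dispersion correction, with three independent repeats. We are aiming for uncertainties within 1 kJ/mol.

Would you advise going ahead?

The question for me is what the solute and nearby water can do in 10 ps. When coupling begins, the solute may overlap a water molecule, which must move aside as a cavity opens. In the reverse direction, water must refill that space. Soft-core interactions keep the overlap energy finite, and TIP3P rearranges within roughly a few picoseconds. These cavities displace only a few waters, so I expect modest dissipation and useful overlap between forward and reverse work.

A fast switch can mislead when a molecule is trapped in a conformation that suits only one end state. Here, three solutes have no torsions, and ethane's rotation connects equivalent minima. None has a buried site or strongly bound water to exchange. Snapshots are also 20 ps apart, which should let the solvation shell largely forget its previous arrangement.

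I also wonder whether changing charges and repulsion together could draw water onto an exposed charge. These solutes are neutral with modest partial charges, so that seems unlikely, and it should appear as extreme work values during the overlap inspection. Neutrality also removes the main finite-size concern with Ewald electrostatics. A 3 nm box is ample, the timestep is conservative, and the dispersion tail is accounted for.

As a rough estimate, a work spread of a few kJ/mol with 500 switches each way would give an uncertainty of a few tenths of a kJ/mol. The Bennett estimator does not require each switch to stay near equilibrium, provided the starting snapshots are equilibrated and the distributions overlap. Atom-centred charges may describe chlorine imperfectly, but that is part of the force-field performance being compared.

I would advise going ahead as planned. I am confident that the risk of missing the 1 kJ/mol precision target is low for these four small solutes.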